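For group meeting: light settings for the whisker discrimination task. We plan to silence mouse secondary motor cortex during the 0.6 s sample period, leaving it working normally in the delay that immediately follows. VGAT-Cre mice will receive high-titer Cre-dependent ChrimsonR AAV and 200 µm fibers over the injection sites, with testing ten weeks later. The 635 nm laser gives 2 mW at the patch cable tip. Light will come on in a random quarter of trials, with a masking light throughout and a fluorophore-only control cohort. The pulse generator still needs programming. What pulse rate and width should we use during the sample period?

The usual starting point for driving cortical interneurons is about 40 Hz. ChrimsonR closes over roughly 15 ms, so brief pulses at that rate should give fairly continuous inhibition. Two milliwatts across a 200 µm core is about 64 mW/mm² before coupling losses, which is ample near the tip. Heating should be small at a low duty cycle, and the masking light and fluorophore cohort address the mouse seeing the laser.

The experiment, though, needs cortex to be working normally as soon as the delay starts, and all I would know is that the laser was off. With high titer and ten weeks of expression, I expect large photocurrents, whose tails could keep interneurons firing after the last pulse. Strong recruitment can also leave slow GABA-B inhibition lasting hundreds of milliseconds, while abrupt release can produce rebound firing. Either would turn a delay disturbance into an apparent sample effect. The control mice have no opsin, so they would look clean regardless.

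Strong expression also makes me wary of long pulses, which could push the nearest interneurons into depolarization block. But do I need 40 Hz at all? If inhibition can outlast the train, it may also bridge long gaps between pulses. A fast train would then add little silencing while building up inhibition that spills into the delay. A taper addresses rebound, but I can't assume it clears that buildup. Lowering the rate goes at the cause.

How low is a matter of what experiments have found, and the evidence is thin. With strong ChrimsonR expression in this cortex, about 10 Hz can silence fully, while faster trains can leave firing suppressed after the light ends.

I would program 2 ms pulses at 10 Hz and 2 mW, giving six pulses from sample onset. Since the fluorophore cohort cannot show spillover, first record with an optrode in a few awake opsin mice at ten weeks. Compare 0.6 s trains at 5, 10, 20 and 40 Hz, and keep the lowest rate that gives nearly complete suppression with prompt recovery in the delay.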